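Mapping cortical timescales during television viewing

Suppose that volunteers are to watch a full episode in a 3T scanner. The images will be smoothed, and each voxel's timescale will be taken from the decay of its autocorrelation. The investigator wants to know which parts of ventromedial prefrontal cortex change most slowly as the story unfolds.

Poor signal does not guarantee an underestimate. In such recordings, autocorrelation tends to last longer where temporal signal-to-noise ratio (tSNR) is lower. Whether this reflects artifact or slower cortex is unsettled, and laboratories differ in the relation they find. Therefore plot each participant's decay times against tSNR, the mean before denoising divided by the temporal standard deviation. If the trend is consistently downward, regress decay time on tSNR across voxels. The adjusted map is not proven more accurate, so present it beside the original and favour conclusions that both support.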